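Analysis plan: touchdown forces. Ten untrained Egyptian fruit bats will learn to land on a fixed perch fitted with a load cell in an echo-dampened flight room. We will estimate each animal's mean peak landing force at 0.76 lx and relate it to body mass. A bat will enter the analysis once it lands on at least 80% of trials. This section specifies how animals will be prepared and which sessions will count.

Landing success in near darkness depends on the lighting a bat first trained under. Despite echolocating, beginners at 0.76 lx miss 80% even after about 100 trials, whereas bats practiced at 28 lx quickly recover that standard when dimmed. Starting dim would therefore leave our animals ineligible.

Each bat will train at 28 lx until it scores at least 80% on two consecutive days, then fly about 90 more lit trials. With the perch unmoved, it will retrain to the same criterion at 0.76 lx. We will analyze only forces recorded after that.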